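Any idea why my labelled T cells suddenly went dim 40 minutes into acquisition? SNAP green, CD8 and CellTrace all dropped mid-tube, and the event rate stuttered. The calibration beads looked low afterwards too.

Most likely you have a partial clog or air bubble in the flow cell. Low beads put the fault in the instrument, and the stuttering points to fluidics.

Check the sheath level, tank seal and waste, bleed the sheath filter, and prime twice with the tube off. If beads stay low, run cleaning solution or 10% bleach for ten minutes, then water for ten. Recovery after priming suggests air, while recovery after cleaning suggests a clog. If neither helps, ask the facility to check pressure, laser delay and alignment.

Meanwhile, keep your cells cold and dark, or fix them if the wait is overnight. Filter at 40 µm and add 2 mM EDTA before rerunning. Plot fluorescence against time to rescue the events recorded before the drop.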